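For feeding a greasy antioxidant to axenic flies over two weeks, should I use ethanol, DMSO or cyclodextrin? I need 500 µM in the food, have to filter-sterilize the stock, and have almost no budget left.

I'd use ethanol, provided the compound dissolves at 50 mM. It's cheap, filters easily, and adults tolerate the resulting 1% well.

Test a small amount in absolute ethanol first. If it stays clear at room temperature, filter through 0.22 µm PTFE and stir 10 mL per liter into autoclaved food at about 50 to 55°C. Give controls the same ethanol, and dry all vials equally in the hood.

If it won't dissolve, these are your options:

- A 25 mM stock gives 2% ethanol, which is usually still fine for adults.
- DMSO is an option if it fully dissolves the compound at 200 mM or more, keeping the food at or below 0.25%. Start that low because DMSO can kill axenic flies at levels conventional ones tolerate. The safe limit is uncertain, so first check axenic survival on DMSO alone against solvent-free food, ideally for the full two weeks. It also scavenges radicals, which can muddy an antioxidant result.
- Hydroxypropyl-beta-cyclodextrin is worth borrowing if both solvents fail or affect your readout, but it needs a large molar excess and its own control.

Make a trial vial and look for crystals or oily droplets after cooling, since a clear stock can still separate in food. Adding blue food dye lets you check that the flies eat it as readily as the control.

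Over two weeks, oxidation may matter more than the solvent. Freeze single-use aliquots in the dark, make food weekly, refrigerate it in foil, and flip the flies every two days.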